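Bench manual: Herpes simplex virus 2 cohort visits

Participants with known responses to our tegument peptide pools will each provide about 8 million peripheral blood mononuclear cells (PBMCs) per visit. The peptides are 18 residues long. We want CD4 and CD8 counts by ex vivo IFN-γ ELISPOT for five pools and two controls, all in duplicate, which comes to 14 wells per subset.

1. Count the PBMCs and mix them all with washed M-450 anti-CD8 Dynabeads, five per expected CD8 cell, for 20 minutes at 4°C. Splitting for two depletions would require 14 million cells, whereas this requires 7 million.
2. Collect the unbound cells on the magnet for CD4 wells. Never substitute anti-CD4 selection, which substantially lowers CD4 counts.
3. Wash the bound cells twice for CD8 wells. Leave the beads on, since these cells yield about as many spots as CD4-depleted PBMCs.
4. Suspend each fraction in 1.6 ml and plate 100 µl, so each well represents 500,000 starting PBMCs.
5. Stimulate for 24 hours with each peptide at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4. CD8 responses fade at the lower dose, and CD4 counts fall at the higher one for reasons that remain unsettled.

Why do captured CD8 cells respond so well? Adding or removing antigen-presenting cells does not change their counts, so those cells are probably dispensable or not limiting at this dose. A few might also travel with the beads and suffice. Under either explanation, plate without adding any.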